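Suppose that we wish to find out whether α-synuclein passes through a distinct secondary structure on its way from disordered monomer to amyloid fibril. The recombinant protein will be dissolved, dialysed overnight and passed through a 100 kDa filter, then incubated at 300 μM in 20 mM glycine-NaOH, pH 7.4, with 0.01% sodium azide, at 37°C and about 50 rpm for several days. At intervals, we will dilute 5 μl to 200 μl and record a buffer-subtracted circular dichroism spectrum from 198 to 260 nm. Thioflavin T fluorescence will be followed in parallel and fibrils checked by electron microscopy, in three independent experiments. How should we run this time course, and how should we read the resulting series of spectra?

The filtration removes large aggregates that could seed growth, so we should record our first spectrum immediately afterwards. The fortyfold dilution gives 7.5 μM protein, roughly 0.1 mg/ml, which suits a 1 mm cell. We should mix gently before sampling, measure promptly and keep the detector voltage within range near 198 nm. Sampling twice daily is a reasonable start, increasing to every few hours as thioflavin T begins to rise and continuing to its plateau. Because lag times vary, we should align the three experiments by their fluorescence midpoints.

Could an intermediate owe its existence to the low-salt buffer? Salt screens the protein's charges and can change how quickly species form and how much they accumulate. However, 20 mM glycine is far too dilute to force folding, and there is no lipid, detergent or fluorinated alcohol to induce helix. The buffer is also the same throughout, so a structure that appears and then disappears reflects the progress of assembly. Whether it also accumulates in saline is a separate question, and keeping chloride low helps us measure in the far ultraviolet.

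We expect the series to begin with the disordered protein's minimum near 198 nm and end with a β-sheet minimum near 218 nm, as fluorescence plateaus and microscopy shows fibrils. The test is whether each intervening spectrum can be reproduced as a weighted sum of the first and last. If so, with the curves crossing at one wavelength, no distinct intermediate is detectable, although a scarce or brief one could be missed.

If instead a new shape appears and then gives way to β-sheet in all three experiments, we have evidence of a distinct secondary structure during assembly under these conditions. Paired minima near 208 and 222 nm, around the end of the lag phase, would identify it as helix-rich.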